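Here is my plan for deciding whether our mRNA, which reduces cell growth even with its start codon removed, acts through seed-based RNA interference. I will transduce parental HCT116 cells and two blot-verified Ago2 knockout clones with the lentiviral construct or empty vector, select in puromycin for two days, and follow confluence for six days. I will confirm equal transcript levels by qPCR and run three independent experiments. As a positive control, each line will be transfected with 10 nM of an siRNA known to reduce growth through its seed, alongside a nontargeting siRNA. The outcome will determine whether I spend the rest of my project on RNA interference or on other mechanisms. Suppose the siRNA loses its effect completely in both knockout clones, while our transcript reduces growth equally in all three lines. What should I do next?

Equal growth inhibition in all three lines would be good evidence that your transcript does not need Ago2. Two verified clones make a clonal accident unlikely, qPCR excludes extra expression compensating for a weaker response, and the empty vector accounts for transduction and puromycin. The siRNA's failure adds functional evidence that the knockouts are real.

Your project, though, turns on whether losing Ago2 removes all seed-based repression. Ago2 is distinctive for slicing extensively paired targets, whereas seed matches act through recruitment of TNRC6 proteins, followed by deadenylation and translational repression. Ago1, Ago3 and Ago4 can do that too, and their genes are intact in your clones.

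The positive control deserves weight here, because the remaining Argonautes evidently could not sustain that siRNA's effect. But how far does one synthetic duplex speak for fragments of an mRNA? It arrives as a single pulse and may depend on Ago2 for passenger-strand removal or guide stability. Your transcript is made continuously, and any guides it yields would have different sequences and reach Argonautes by an unknown route. They could load into Ago1 or Ago3 well enough to slow growth fully, though results differ between labs on whether expressed guides withstand Ago2 loss when a transfected siRNA does not. In that case you would see exactly the result you describe, and you would leave RNA interference while it was still the right answer.

The result would shift my expectation toward another mechanism, particularly since there is not even partial rescue, but not far enough to stake the remaining project on it. One more round of experiments is cheap by comparison.

I would next repeat the comparison in cells lacking Ago1, Ago2 and Ago3, each line against its own empty-vector control. Include a seed-match reporter for an abundant endogenous microRNA to confirm that repression is really gone, since Ago4 remains. If the transcript loses its effect, pursue RNA interference and look for the guides. If it still inhibits growth just as strongly with that reporter fully released, turn to other mechanisms.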